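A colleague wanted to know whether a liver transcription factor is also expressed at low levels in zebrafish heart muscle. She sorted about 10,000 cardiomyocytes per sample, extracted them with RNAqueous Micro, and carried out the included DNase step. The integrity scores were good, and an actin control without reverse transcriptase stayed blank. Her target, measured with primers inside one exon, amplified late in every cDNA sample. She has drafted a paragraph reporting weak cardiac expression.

The claim is premature, because a late signal could come from genomic DNA. This kit's digest can be incomplete, and integrity scores do not test for that. A blank actin well is also limited reassurance, since a few genomic copies are easily missed, and intron-spanning primers may miss them entirely.

She should run 2 ng of each RNA without reverse transcription against a multicopy repeat and a reference gene known to amplify from genomic DNA, with no-template controls. The repeat's many copies reveal much smaller residues. A weak repeat signal by itself means trace DNA, while amplification of both calls for more digestion.

With RNAqueous, she should expect to add a heat-labile, double-strand-specific DNase and then retest, because some DNA can survive both treatments. Her target should also be run with and without reverse transcriptase.

For new sorts, RNeasy Plus Micro is the better default, as its gDNA Eliminator column alone usually clears nearly everything from small samples. Support for that choice is narrow, so she should confirm it with the same assays.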